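**Assigning enzyme selectivity**

A band near 55 kDa can appear when the amyloid antibody 6E10 is used on brain from mice making mutant human tau but no human amyloid precursor. It may be tau itself. In mice making both, it could easily be entered as a 56 kDa amyloid oligomer, raising the estimate.

Comparison with normal mice would not help, because they lack both candidates. In general, a position does not establish identity, and a control lacking the impostor cannot show where it runs.

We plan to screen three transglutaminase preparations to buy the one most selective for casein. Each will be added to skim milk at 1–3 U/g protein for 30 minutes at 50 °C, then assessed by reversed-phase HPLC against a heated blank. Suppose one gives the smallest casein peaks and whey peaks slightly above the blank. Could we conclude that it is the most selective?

This ranking also trusts position in samples containing species that the control lacks, so newcomers could be counted under an established name. Whey protein stands where the oligomer did, cross-linked material is the possible impostor, and the blank is the normal mouse. The preparation making the most products might conceal the most whey loss and win undeservedly.

Transglutaminase can raise whey peak areas while depleting the monomers, probably because its products co-elute with them. The result would show casein conversion, but selectivity needs an independent separation.

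1. Treat any whey increase beyond repeatability as interference, and unchanged areas as inconclusive.
2. Run every dose and the blank on non-reducing 4–20% SDS-PAGE beside milk protein standards.
3. Quantify whey monomers by calibrated densitometry, and rank preparations by whey loss at similar casein conversion.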